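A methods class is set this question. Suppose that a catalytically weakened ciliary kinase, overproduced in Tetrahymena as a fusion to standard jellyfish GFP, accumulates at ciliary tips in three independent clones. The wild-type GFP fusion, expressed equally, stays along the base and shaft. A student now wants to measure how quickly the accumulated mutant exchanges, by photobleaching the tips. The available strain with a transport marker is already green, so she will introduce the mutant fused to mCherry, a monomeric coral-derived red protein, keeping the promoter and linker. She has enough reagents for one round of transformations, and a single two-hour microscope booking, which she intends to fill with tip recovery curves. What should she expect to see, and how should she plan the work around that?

The plan assumes that tip accumulation belongs to the weakened kinase and will survive a change of tag. Three independent clones make an insertion accident unlikely, and equal expression of the wild-type fusion argues against abundance alone. That control also shows that GFP is insufficient to cause accumulation. It does not show that GFP is unnecessary, since every observation so far was made with GFP attached.

Standard jellyfish GFP is known to dimerise weakly, whereas mCherry is monomeric. Overproduction and confinement in a narrow cilium could make that weak association important. A mutant that lingers slightly at the tip might be held there much more strongly when paired through GFP, while the active kinase still leaves. This would give exactly the reported pattern, and keeping the promoter and linker would not preserve it.

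The alternative is that reduced catalysis alone prevents departure, in which case the red fusion should accumulate too. The existing results cannot separate these explanations. Slower maturation or greater bleaching of mCherry could weaken the signal, but should not selectively erase a tip pool, so these are lesser concerns.

The working expectation is therefore that the red mutant may well lie along the base and shaft, with little or no tip enrichment. This is far from certain, but it is likely enough that the only booking should not depend on red tips being present.

She should make the transformation as intended, then inspect several expressing clones on an ordinary fluorescence microscope before the session, or in its first few minutes if no other instrument is available. She should also bring the existing GFP mutant, ready for imaging, because measuring recovery does not itself require the transport marker. If the red tips are enriched, she can bleach them as planned. If they are not, despite good expression, she should briefly document that difference and spend the remaining time on the green tips, reporting their exchange rate as a property of the GFP fusion that may depend on its tag.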